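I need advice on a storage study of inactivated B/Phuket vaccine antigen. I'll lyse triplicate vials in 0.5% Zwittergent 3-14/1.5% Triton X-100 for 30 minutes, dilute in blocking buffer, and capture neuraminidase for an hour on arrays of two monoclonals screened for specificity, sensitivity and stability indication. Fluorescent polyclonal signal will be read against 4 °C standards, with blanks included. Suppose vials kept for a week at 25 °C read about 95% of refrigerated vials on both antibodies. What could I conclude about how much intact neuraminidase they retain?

I'll start with what makes a spot bright. Neuraminidase has to be held by the capture monoclonal and then bound by the fluorescent polyclonal. The polyclonal may well recognise unfolded protein, so the discrimination rests on capture. If the monoclonals also held denatured neuraminidase, a badly degraded vial could still read 95%, because the protein would remain in it.

How plausible is that here? These antibodies were screened for stability indication, which means that their signal falls when the antigen is damaged. To hide a substantial loss, storage at 25 °C would have to produce a damaged form that both still bind almost normally. I can't strictly exclude that, but two screened antibodies agree, and an inactivated antigen surviving a week at room temperature is unsurprising. If much of the folded protein had gone, I would expect a clear drop on at least one.

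I also wonder whether the detergent could erase the difference, either by damaging both samples or by rescuing the stored one. This mild mixture is suited to releasing membrane proteins with their heads folded. If it destroyed the epitopes, the refrigerated standards would lose their signal too, and I would not expect it to refold a denatured, disulfide-rich tetramer in half an hour. Blanks account for reagent background, and reading within the standard curve guards against saturation concealing a loss.

I would conclude that the vials retain about 95% of their antigenically intact neuraminidase relative to refrigerated material. A 5% difference is probably within assay variation, so the fair description is little or no detectable loss after one week at 25 °C. That statement concerns the native structure these antibodies recognise. If you also want to claim retained catalytic activity, you would measure it directly, but the stability conclusion stands without that.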